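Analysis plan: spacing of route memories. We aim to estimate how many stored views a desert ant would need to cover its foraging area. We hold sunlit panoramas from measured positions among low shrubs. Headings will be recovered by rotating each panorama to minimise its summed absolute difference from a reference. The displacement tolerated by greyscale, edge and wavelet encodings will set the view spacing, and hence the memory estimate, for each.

Before estimating spacing, we will zero the sky in reference and test views, inspect the masks, and verify reduced sky-to-terrain contrast. Bright sky probably makes raw pixels track nearby silhouettes, inflating their memory requirement, whereas edges and wavelet details already discard uniform sky. At 1°/px, zeroing can take pixels from about worst to matching edges and beating wavelets. We will report both pixel versions, but attribute memory savings to an encoding only against the adjusted one. We will include 0.5°/px, because wavelet gains are expected from fine detail rather than smoothing.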